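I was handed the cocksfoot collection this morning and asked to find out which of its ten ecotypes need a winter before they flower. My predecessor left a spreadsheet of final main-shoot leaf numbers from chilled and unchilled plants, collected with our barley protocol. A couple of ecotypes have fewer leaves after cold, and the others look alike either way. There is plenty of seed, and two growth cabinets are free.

A grass can respond strongly to cold without changing its final leaf number. Timothy often does, and even its nonflowering plants can end up with few leaves. I don't know whether cocksfoot behaves that way, so I need to validate these counts against heading. The declines suggest a response, but the flat rows stay undetermined.

I'll chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, timed to end together, with ecotypes of known behaviour alongside. Then I'll follow heading for about 100 days at 15–20 °C, listing the plants that never head and counting leaves on the same individuals. I'll also sort main and side tillers into vegetative, elongating and generative, opening any tips I doubt.

Daylength belongs in every conclusion, since northern timothy can require cold at 16 h and skip it at 20 h. I'll start at 16 h, a borrowed setting, and go longer if nothing heads. If cold improves heading while counts stay level, and that repeats, the spreadsheet cannot answer our question.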